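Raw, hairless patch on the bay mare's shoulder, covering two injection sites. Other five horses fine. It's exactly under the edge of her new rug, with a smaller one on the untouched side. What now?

This is most likely a rug rub, given its position and the smaller patch on the uninjected side. Take the new rug off now. If she needs warmth, stable her or use a clean rug that puts no pressure on either patch. The injections may have made that side itchier or more tender, but they are unlikely to be the main cause.

Photograph both shoulders with a ruler, then clean gently with saline and pat dry. Ask the responsible vet to look today and advise on wound care and pain relief, and mention any study restrictions, since steroids and other anti-inflammatories could affect her remaining sites. A superficial rub should look drier and less sore within two or three days and heal over in one to two weeks, though the hair takes longer.

That improvement is also your quickest confirmation. Increasing heat, swelling, pus, fever or lameness needs a same-day recheck for infection. If the patches spread or crust with the rug off, have hair and crusts tested for ringworm and Dermatophilus, and keep her rugs and brushes separate meanwhile. Firm lumps or ulcers centred on the needle points would suggest an injection reaction as well, so check any sites she has outside the rubbed area.

Treat the two affected sites as unevaluable from the time the rub could have begun, because abrasion will distort skin thickness, histology and inflammatory markers. Keep earlier readings and those from sites well clear of the damage, and flag any close to its edge. Record it as an adverse event, probably related to the rug, with the date she first wore it and any treatment given. If those two sites are essential, repeat them on healthy skin if your protocol allows.

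The other five can carry on as planned, with a daily look under their rugs. For the next round, mark where each rug sits with the horse's head both up and down, and inject well clear of it.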